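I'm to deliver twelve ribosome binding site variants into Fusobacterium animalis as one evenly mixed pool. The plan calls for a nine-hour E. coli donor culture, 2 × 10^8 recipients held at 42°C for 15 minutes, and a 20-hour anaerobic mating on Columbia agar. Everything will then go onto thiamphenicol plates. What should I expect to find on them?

Any forecast depends on whether I credit a boosting step that earned its reputation in other bacteria. Organisms respond differently to the same stress, and where it fails to help, the yield is simply cell number times the ordinary rate.

I can't credit the heat, which at this dose isn't known to help F. animalis. At the untreated 10^-8 to 10^-7 per recipient, I'd get two to twenty transconjugants. A full set would be very unlikely, and I might blame absent variants for harming the cells when they had never arrived.

So I'll change the treatment and the scale. The recipient alone gets 12% ethanol for 15 minutes, followed by a wash before mixing. That should give around fourfold more, though the effect is unexplained and documented in only one strain, so I'll keep untreated portions for comparison.

Even then, the original cell number would give just eight to eighty transconjugants. Twelve variants need about 66 independent ones for a 95% chance of completeness. I'll raise the input to 7 × 10^9 recipients, enough at the low untreated rate, and genotype the colonies.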